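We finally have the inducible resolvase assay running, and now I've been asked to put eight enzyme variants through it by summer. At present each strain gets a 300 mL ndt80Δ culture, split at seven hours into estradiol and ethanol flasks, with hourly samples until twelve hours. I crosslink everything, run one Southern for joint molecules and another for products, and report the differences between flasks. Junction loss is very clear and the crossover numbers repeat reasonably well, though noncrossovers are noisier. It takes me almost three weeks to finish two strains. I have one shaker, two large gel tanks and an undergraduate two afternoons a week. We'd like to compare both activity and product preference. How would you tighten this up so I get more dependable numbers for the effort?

First, fix the product comparison. Arrested ndt80Δ cells keep making breaks and noncrossovers, so subtracting the ethanol flask can make an unbiased enzyme look crossover-specific, probably because it also cuts young noncrossover precursors. Put the variants in a REC104-FRB anchor-away background, add 1 µg/mL rapamycin at seven hours to stop new breaks, and induce at eight. Pilot this with wild type, checking that junctions and products plateau with rapamycin alone.

Then I'd drop most of the time points and spend the effort on independent cultures. Take five samples per strain: one at eight hours, then both flasks at an early time and at twelve hours. Choose the early time from your pilot, where wild type has removed about half its junctions. That sample measures activity, while the endpoint gives product preference.

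Scale down to about 150 mL, keeping your sample volumes and the ratio of flask size to culture. Run four variants plus wild type and a catalytically dead control together, which makes twelve flasks and thirty samples. Six runs give three replicates of everything, and you should reshuffle the variants between rounds. If the shaker is too small, confirm that the induced dead enzyme matches the ethanol control, then drop the ethanol flasks and use that strain to check the plateau.

Keep crosslinking, and make one DNA preparation per sample. Use one tank for joint molecules and the other for products, with controls on every blot. The product gel needs only the starting and final samples, so use spare lanes for duplicates. Allow about three to four months, plus strain construction, if you grow the next batch while blots expose. Your undergraduate could handle media, digests and blinded quantification.

Before extracting DNA, check meiotic replication by flow cytometry and discard poor cultures against a preset cutoff, such as 80%. Save an early pellet for a western too, since a poorly expressed variant will look like a slow enzyme.

Report activity as the fraction of junctions lost relative to the control. For preference, use gains from eight to twelve hours within the induced flask. Show crossover and noncrossover gains separately, each per amount of junction lost, because dividing by a small noncrossover difference magnifies noise. Compare these with wild type, since the assay detects only some noncrossovers, and don't assign a preference to nearly inactive variants.

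If time gets tight, screen all eight once for activity in your current strains, then rebuild and fully replicate only the three or four most informative.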